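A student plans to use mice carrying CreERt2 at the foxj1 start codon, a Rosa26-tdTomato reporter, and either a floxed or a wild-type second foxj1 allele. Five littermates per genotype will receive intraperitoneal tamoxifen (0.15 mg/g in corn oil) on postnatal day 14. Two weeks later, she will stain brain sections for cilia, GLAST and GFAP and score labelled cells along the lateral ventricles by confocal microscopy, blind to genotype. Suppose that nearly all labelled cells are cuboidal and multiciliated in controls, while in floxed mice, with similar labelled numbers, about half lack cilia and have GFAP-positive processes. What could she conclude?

Inserting CreERt2 at the start codon disrupts one foxj1 copy and puts the recombinase in Foxj1-expressing cells. Tamoxifen then permanently labels those cells and, in floxed mice, deletes their remaining copy. Controls share the insertion, Cre activity and tamoxifen, so none of these explains the difference.

Could the abnormal cells simply be astrocytes or stem cells that were labelled from the outset? They would then be equally common in controls, where nearly all labelled cells are ependymal. Similar labelled numbers also argue against ependymal cells dying and being replaced by a rare labelled population. By day 14, the lining is largely differentiated, so the experiment mainly tests maintenance.

She can conclude that ependymal cells need continued Foxj1 to maintain their multiciliated, cuboidal state, and that after its deletion many lose their cilia and acquire astrocyte-like features. About half of the labelled cells change within two weeks. The remainder may change more slowly or may have activated the reporter without deleting foxj1.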